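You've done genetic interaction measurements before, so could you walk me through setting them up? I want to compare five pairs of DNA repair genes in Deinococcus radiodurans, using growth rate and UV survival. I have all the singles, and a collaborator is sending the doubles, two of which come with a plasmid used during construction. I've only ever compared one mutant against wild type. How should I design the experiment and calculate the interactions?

Measure wild type, both singles and the double together, with at least four independent cultures across three days. First try curing those two plasmids by passaging without antibiotic or inducer, since they may mask interactions and no longer be needed. Sequence the parent and both doubles before and after curing, test any extra mutations, and assay without antibiotic or inducer. If curing fails, give the comparison strains the same vector, provided it doesn't complement anything. Confirm by PCR that no wild-type copies remain, because Deinococcus is polyploid.

Fit exponential growth rates in TGY at 30°C. For UV, plate dilutions and pilot 0 to 600 J/m², choosing doses where the doubles remain countable. Normalize each strain to its unirradiated control.

Divide each growth rate or surviving fraction by wild type's to get W. The interaction is W(AB) minus W(A) × W(B), so singles of 0.8 and 0.5 predict 0.4. A lower result suggests redundancy, while matching the worse single suggests a shared pathway.

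For confidence intervals, fit log(measurement) ~ A*B + day at each dose, correcting the interaction tests for multiple comparisons.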